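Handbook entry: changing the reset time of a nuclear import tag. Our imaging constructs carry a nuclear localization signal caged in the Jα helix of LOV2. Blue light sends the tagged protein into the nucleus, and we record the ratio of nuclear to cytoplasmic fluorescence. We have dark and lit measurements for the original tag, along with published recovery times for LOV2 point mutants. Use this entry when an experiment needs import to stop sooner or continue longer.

1. Build several mutants and expect more nuclear signal in darkness. Substitutions that speed or slow recovery can also damage the cage.
2. Image each beside the original, both unlit and lit, because the old baseline may no longer apply. Reject leaky or unresponsive tags first.
3. Time the survivors' shutoff in the complete construct, where the change may be far smaller than in isolated LOV2.

This expectation rests on one recombinase fusion, and reports from other labs are mixed, so let your own unlit cells decide.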